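**Measure organelle targeting in live cells**

In cultured human cells, a protein that cycles between cytosol and Golgi can lose about four-fifths of its Golgi share yet look normally localized after fixation, permeabilization and antibody staining. A required domain then looks dispensable, even when other mutants alongside it look dispersed. Fixation or permeabilization can also erase real targeting, so measure targeting live before calling a domain dispensable or required.

Inspecting stained cells and measuring live fluorescence is not a like-for-like comparison, because processing, detection and scoring all differ. Detergent may wash out soluble protein and leave a small bound pool standing out, but staining, imaging settings or fixation trapping briefly bound protein could also be responsible.

1. Express fluorescent wild type and mutants at comparable, near-endogenous levels. Include free fluorescent protein as a baseline for cytosol overlapping the organelle.
2. Label the organelle independently. For the Golgi, apply 1 µM BODIPY TR ceramide complexed with BSA for 30 minutes at 37°C, wash, and chase for 30 minutes.
3. Collect live confocal images at 37°C, capturing dim cytosol without saturating the organelle.
4. Mask the organelle from the marker channel, starting at the image mean plus five standard deviations. Outline cells using the protein channel's mean. Inspect the masks and apply one rule throughout.
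5. Subtract background and calculate percent targeted = 100 × summed organelle fluorescence / summed whole-cell fluorescence. Measure 20–30 cells per construct across independent transfections.
6. Compare with wild type, whose share may be only a tenth. A low score does not prove zero binding.

Test function separately, with the endogenous protein inactivated. Recovery in a crude membrane pellet does not prove correct targeting, because poorly targeted mutants also pellet.

The falsely normal appearance is known for a GBF1 truncation in Triton-permeabilized HeLa cells, while other constructs can look alike fixed and live. Fixation sometimes erases the Golgi targeting of different truncations of that protein, and methanol or detergent can largely erase the lysosomal localization of STAT3. Check before relying on fixed images for other proteins, cells or protocols.

Results differ between labs, so if you need fixed images, measure wild type, mutant and free fluorescent protein live, after fixation and after permeabilization, using identical settings and an organelle marker that survives processing. Fixed imaging is adequate for those constructs if the organelle's share holds steady and any antibody stain agrees.

By default, treat a fixed image alone as unresolved, whether localized or dispersed, and base your conclusion on the live share.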